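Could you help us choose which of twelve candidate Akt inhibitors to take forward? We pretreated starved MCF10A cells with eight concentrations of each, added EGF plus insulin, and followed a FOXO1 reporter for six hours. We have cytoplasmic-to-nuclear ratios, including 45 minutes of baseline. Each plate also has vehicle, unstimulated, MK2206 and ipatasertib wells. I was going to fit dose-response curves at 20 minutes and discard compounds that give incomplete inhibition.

Build the curves from later frames, or you could discard your best compounds. At 20 minutes, some export persists even when Akt is completely inhibited. That component fades over about an hour, so an effective drug gives a hump followed by a low trace.

1. Locate the usable period with your two reference drugs at fully effective doses. Frame by frame, divide each one's population median rise from baseline by the vehicle rise. Find when both quotients settle near zero.
2. Choose one window after that point for all wells, probably 90-360 minutes. Score each cell as its median ratio there minus its baseline median, ending dividing cells' traces about 75 minutes before the mitotic drop.
3. Confirm that reference wells score near or below unstimulated wells. Check vehicle traces for a ceiling, which could conceal partial inhibition.
4. Using well medians, calculate percent inhibition as 100 × (vehicle − compound) / (vehicle − unstimulated), then fit and rank.

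To learn whether a finalist blocks Akt at 20 minutes, measure PRAS40 phosphorylation.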